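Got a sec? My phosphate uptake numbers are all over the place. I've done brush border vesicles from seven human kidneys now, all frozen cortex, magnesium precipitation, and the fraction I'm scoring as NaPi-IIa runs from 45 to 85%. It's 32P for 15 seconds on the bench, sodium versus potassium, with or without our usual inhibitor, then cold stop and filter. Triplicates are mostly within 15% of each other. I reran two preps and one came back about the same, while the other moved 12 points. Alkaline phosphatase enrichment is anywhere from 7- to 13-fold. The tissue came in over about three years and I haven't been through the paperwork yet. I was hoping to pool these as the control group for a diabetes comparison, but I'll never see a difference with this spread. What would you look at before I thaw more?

Start with the paperwork. My bet is on differences between donors and tissue handling, though that 12-point shift suggests the assay contributes too.

1. Plot your results against ischaemia time, storage time, age, sex and kidney function, noting surgical versus deceased-donor tissue. Confirm that none had diabetes, and set exclusion criteria that apply to both groups.

2. Check which inhibitor you use, since 85% is high for human NaPi-IIa. LC-1 also blocks NaPi-IIb and NaPi-IIc, which can add roughly 20 to 40 points and may widen your spread. If that's yours, score NaPi-IIa with a selective inhibitor such as BAY-767 and run LC-1 alongside, taking the difference as NaPi-IIb/c.

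3. Recalculate absolute sodium-dependent, inhibitor-sensitive and resistant uptake per milligram. With 15% scatter, subtracting and dividing can produce a 12-point shift, especially in weak preps.

4. Plot those rates against enrichment. Purity should affect rates more than the fraction, so if the fraction tracks it, suspect uneven dissection or other membranes contributing uptake.

5. Using leftover vesicles, try 5, 10 and 15 seconds at a fixed temperature, since 15 may be beyond the linear range. Check that inhibition has plateaued, with fresh inhibitor and matched vehicle.

The quickest deciding test is to run your highest and lowest preps side by side on two days, with a glucose overshoot to check vesicle quality. If they converge, tighten the assay and include a reference prep every run. If they stay apart with good overshoots, the spread is probably biological. In that case, match diabetic donors on age, sex, source and storage, and size the study from that spread, as seven per group will only reveal a large difference.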